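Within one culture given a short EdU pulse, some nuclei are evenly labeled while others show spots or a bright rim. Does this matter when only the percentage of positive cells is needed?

No, count them all as positive. These are the normal patterns of DNA replication at different stages of S phase, and a short pulse in an unsynchronized culture should show all of them. Fairly even, finely granular labeling marks early S phase, when euchromatin replicates. A rim around the nucleus and nucleoli marks mid S phase, and a few large spots mark late S phase, when the remaining heterochromatin is copied.

The only practical risk is missing late S nuclei, because a few bright spots can average out to a low value over the whole nucleus. To keep them in the count:

1. Outline nuclei using DAPI or Hoechst, then measure EdU within each outline, so that a spotted nucleus counts once.
2. Set the threshold using cells that received no EdU but went through the click reaction, imaged at the same settings. Plotting intensity on a log scale usually makes the two populations easy to separate.
3. Inspect nuclei just below the threshold. If some have clear spots, score the brightest pixels, such as the 95th percentile intensity, instead of the mean.
4. Apply the same rule to every sample, counting roughly 500 nuclei per replicate in fields chosen using the DNA channel.

Keep the pulse length the same across samples, since longer pulses label more cells. The result is then a good estimate of the percentage in S phase.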